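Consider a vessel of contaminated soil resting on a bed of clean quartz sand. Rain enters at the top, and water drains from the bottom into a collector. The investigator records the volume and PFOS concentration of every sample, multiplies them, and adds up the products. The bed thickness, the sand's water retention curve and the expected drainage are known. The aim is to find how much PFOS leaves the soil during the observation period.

That sum equals the soil's release only if the bed stores a negligible amount.

At concentration C, a unit volume of bed holds θC in solution, where θ is water content. Quartz sorbs little, but air-water interfaces hold another KAC, where K is the interfacial partition coefficient and A is interfacial area per volume.

Equating the work of draining the sand with the surface energy created gives A = (ρg/γ)∫h dθ, integrated from operating water content to saturation. Here h is suction head, ρ is water density, g is gravity and γ is surface tension.

A bed of thickness L therefore stores LC(θ + KA) per unit area. Drainage of depth D supplies DC, so breakthrough requires D = L(θ + KA).

For dilute PFOS in drained coarse sand, θ ≈ 0.07, K ≈ 0.15 cm and A ≈ 43 cm⁻¹. Each centimetre thus costs about 65 mm of drainage, and a few centimetres can conceal much of a year's release. Near saturation, A approaches zero and the effect fades.

Omit the bed, or keep D below roughly a tenth of expected drainage. Because the inputs may err severalfold, measure the delay against a conservative tracer under unsaturated flow, and afterwards extract the moist bed to recover the stored mass.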